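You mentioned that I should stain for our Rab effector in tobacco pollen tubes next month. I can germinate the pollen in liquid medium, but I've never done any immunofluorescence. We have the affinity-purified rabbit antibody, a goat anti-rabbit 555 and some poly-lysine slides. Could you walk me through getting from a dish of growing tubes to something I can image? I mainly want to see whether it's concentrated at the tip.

I'd fix and stain the tubes in suspension, then mount them on your slides. Fix quickly, because tip localization fades once growth stops.

1. Germinate for 2 to 3 hours and check that most tips are intact.
2. Gently add an equal volume of 8% paraformaldehyde in 100 mM PIPES, pH 6.9, with 4 mM magnesium sulfate and your medium's sucrose concentration to limit bursting. Leave for an hour in the hood.
3. Wash three times in PBS, letting the tubes settle. Use cut pipette tips throughout.
4. Digest with 1% cellulase and 0.5% pectinase in MES buffer, pH 5.5, to let antibodies through the wall. Try 5, 10 and 20 minutes, then wash.
5. Permeabilize in 0.1% Triton for 10 minutes, then block in 3% BSA in PBS for an hour.
6. Add primary at 1:100 and 1:500 in block, overnight at 4°C.
7. Wash three times, then add secondary at 1:500 for two hours in the dark.
8. Wash again, settle onto slides and mount in antifade, with tape spacers to prevent crushing.

Include a no-primary control and, ideally, preimmune IgG. Take confocal sections through the middle of about twenty tubes and plot intensity back from the apex, comparing with controls at identical settings. Missing tips usually call for less digestion, and intact but blank tubes for more.

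If they stay blank while an actin antibody labels them, Triton may be washing the effector off its membranes. Try anchoring it with the crosslinker MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester), at 400 µM for 20 minutes before fixation and 200 µM during it. This may not preserve the tip pattern, so compare with and without.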